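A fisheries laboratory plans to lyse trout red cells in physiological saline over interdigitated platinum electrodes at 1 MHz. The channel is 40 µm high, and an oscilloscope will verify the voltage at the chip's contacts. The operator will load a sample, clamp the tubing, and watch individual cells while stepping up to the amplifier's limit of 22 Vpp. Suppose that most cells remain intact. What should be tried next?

The obvious worry is that the conductive sample drags down the amplifier's output, but the measurement at the contacts would already reveal that.

More significant is the combination of mobile targets, an uneven exposure and nothing to stir them. If the exposure repels the targets, they retreat to wherever it is least, and a perfectly adequate treatment appears to fail.

Mammalian red cells behave this way over such electrodes. Negative dielectrophoresis shifts them from the edges, where the field is greatest, to the centres, where they withstand voltages that completely lyse them in flow. Trout cells are larger and nucleated, so their threshold cannot be borrowed, but the same escape is likely. Survivors lined up along the middle of each electrode would support this explanation. Buying a stronger amplifier on the clamped result alone could be a waste.

The next trial should use the same equipment with the tubing open and the suspension moving at 1–2 mm/s, carrying cells over one edge after another. Confirm that they emerge intact without power, then apply 22 Vpp for several transit times. If sheltering was the obstacle, intact cells should dwindle at the outlet while still entering the inlet. Check that they are not being trapped, do not count freed nuclei as survivors, and monitor temperature against a heat-only control, since the heat tolerance of these cells may differ. Once the outlet clears, reduce the voltage in 1 V steps until survivors return. Repeat at other speeds, and report each minimum with its speed and channel dimensions.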